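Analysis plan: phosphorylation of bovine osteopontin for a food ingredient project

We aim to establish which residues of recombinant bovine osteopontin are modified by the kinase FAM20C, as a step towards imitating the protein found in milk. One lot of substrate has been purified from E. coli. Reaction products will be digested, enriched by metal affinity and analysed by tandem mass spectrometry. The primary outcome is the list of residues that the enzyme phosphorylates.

Detection alone will not qualify a residue, because bacterially produced substrates can give sporadic phosphosites without added enzyme. Evidence on how commonly this happens is inconsistent, so we will measure it in this lot. Four FAM20C reactions and four containing only substrate and ATP in buffer will undergo identical digestion, enrichment and acquisition, with controls injected first. Peak areas will be extracted from all eight runs and normalised to a phosphoprotein standard added before digestion. We will attribute a residue only if it rises reproducibly above controls by more than replicate scatter, and will report both conditions.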